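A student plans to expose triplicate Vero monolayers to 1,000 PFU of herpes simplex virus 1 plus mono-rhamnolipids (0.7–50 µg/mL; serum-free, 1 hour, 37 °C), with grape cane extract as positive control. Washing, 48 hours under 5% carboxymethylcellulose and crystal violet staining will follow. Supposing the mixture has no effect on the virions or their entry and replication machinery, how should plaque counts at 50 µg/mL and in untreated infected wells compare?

Each plaque arises where an infectious particle enters a cell and spreads to its neighbours beneath the viscous overlay. If the virions, entry and replication are all unaffected, the remaining way for the rhamnolipids to lower the count is by damaging the monolayer, since dead or detached cells cannot support plaques.

That deserves a thought with a surfactant, especially without serum to bind it. To matter, the top dose would have to kill or detach a substantial share of the cells within the hour. For mono-rhamnolipids of roughly 500 g/mol, 50 µg/mL is about 0.1 mM. This is around the range where micelles begin to form, so the margin is not large, but outright membrane solubilisation generally needs more. The exposure is also brief, and the mixture is washed away before the 48 hours in which plaques develop. Most usefully, we are supposing that this same concentration leaves the virions unharmed. Their envelope is a lipid bilayer with no means of repair, whereas living cells can reseal and replace their membranes. A treatment that spares the envelope is unlikely to destroy the cell sheet.

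Substantial cell loss would also be hard to mistake for protection in this assay. Crystal violet stains the attached cells, so true inhibition gives an intact purple lawn with fewer holes, while serious toxicity gives a thin, patchy or missing lawn. The student will see which she has as she counts.

Plaque counts at 50 µg/mL should therefore be about the same as in untreated infected wells, within the scatter of the triplicates. That corresponds to roughly 0% inhibition, with no dose trend from 0.7 to 50 µg/mL, while the grape cane extract should give a clear reduction.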